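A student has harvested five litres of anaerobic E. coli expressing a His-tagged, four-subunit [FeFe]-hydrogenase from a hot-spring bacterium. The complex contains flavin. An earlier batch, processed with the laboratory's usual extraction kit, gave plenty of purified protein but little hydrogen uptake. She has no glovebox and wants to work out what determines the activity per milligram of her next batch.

Break the cells by sonication in buffer containing 1 mM DTT and 2 mM FMN. The reason follows from what each measurement counts.

For a pure preparation, let m be enzyme mass, f the fraction matured in the cells, s the fraction of that surviving preparation, and a the specific activity of fully functional enzyme. The assay rate is m × f × s × a, so specific activity is f × s × a.

Column yield reports only m, because a tag can bind whether or not the enzyme works. Detergent extraction can shrink s by tens of times, which looks exactly like a small f.

Splitting one pellet fixes f and a. At equal purity, with matched additives, the ratio of specific activities after sonication and detergent then estimates the ratio of survival. This check matters because the preference rests on one enzyme, and others tolerate detergent.

Protect s by pulsing below 10 °C, saturating buffers with nitrogen and flushing samples with argon, which can suffice at the bench. Since s may also fall with time, compare buffers with and without fresh dithionite on a resin that tolerates it.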